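A water-attracting polymer layer a few nanometres thick can keep a gel implant free of scar tissue. Grown to a micrometre, it wets perfectly yet can cause more scarring than no coating, probably because it becomes rough.

Heat can similarly be overdone. Fly larvae carrying a heat-activated replication gene begin copying their salivary gland DNA more nearly in unison after 35 °C than after 37 °C, which probably stalls transcription unevenly. Each treatment works best short of full strength.

**Worked case**

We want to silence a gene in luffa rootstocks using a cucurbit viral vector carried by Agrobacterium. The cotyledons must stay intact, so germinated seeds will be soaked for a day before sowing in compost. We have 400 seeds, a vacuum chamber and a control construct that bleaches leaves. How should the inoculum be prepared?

The quantity matching thickness and temperature is bacterial density. In soaked bottle gourd, silencing peaks near OD600 0.4 and drops to about a quarter of that level at the 1.0 used for leaves, possibly from stress. Luffa may behave similarly, so a dense inoculum could waste most of the seed, but this is only a suspicion.

To settle it, soak replicate batches for one day with the bleaching construct at 0.2, 0.4, 0.6, 0.8 and 1.0, alongside matching empty-vector controls. Leave the vacuum chamber unused at first, since soaking alone may suffice. Record survival and true-leaf bleaching, and adopt the density that yields the most usable silenced seedlings per seed.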